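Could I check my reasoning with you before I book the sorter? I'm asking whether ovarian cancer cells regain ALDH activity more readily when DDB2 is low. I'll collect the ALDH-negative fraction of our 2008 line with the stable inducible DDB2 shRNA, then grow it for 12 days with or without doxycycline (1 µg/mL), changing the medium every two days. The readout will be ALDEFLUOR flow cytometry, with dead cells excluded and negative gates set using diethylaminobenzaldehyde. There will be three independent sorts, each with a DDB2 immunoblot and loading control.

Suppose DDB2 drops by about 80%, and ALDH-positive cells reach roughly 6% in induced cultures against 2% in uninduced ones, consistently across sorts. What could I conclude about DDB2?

If this experiment misled despite clean blots and gates, the fault would probably lie at induction, which adds doxycycline and a hairpin as well as removing DDB2. The immunoblot confirms the knockdown but cannot show which of these changes raised the ALDH-positive fraction.

Doxycycline at 1 µg/mL can partly inhibit mitochondrial translation and slow growth, and twelve days allows such effects to accumulate. To explain the result alone, however, it would have to triple the positive fraction. This is an ordinary induction dose, and mitochondrial inhibition is generally expected to disadvantage stem-like cancer cells. A small shift is plausible, but a threefold rise is unlikely. A non-targeting hairpin line, with and without doxycycline, would check this cheaply.

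The hairpin could also silence another transcript, an error that would repeat in every sort. It would have to hit a regulator of this particular phenotype strongly, which is less likely than an effect of the intended 80% knockdown, although a second hairpin or a resistant DDB2 construct is needed for firm attribution.

Finally, positive cells that slipped through the sort could expand. Both arms start with the same contamination, so knockdown would have to favour those cells selectively. Starting from 0.5%, reaching 6% takes roughly three to four more doublings than the surrounding cells achieve, which is a large advantage in twelve days. Tight gating and a post-sort purity check keep this explanation remote.

The result would therefore support the proposed reading, that DDB2 restrains the re-emergence of ALDH activity in 2008 cells. Lowering it yields about three times as many positive cells proportionally, a gain of four percentage points by day 12. That is a finding about ALDH activity, and claims of regained stemness would need functional assays. The sort is worth booking.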